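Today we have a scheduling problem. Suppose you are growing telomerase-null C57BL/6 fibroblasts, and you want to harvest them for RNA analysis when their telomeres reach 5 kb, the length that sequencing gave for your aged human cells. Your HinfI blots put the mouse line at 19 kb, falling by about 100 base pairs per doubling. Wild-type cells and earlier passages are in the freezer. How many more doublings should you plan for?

The quick answer, 140 doublings, could have you waiting until the culture has stopped dividing. It treats the whole fragment as telomere. But mouse subtelomeres have few restriction sites, and roughly 10 to 15 kb of that fragment is other DNA. Take off 10, and you have 9 kb of repeats, only about 40 doublings from your target. With a larger offset, you might be there already. Your shortening rate is fine, because the offset cancels in differences. It is the starting point that you must fix.

So thaw the wild type and a wide spread of passages. Digest their DNA with HinfI, quantify it by fluorometry after digestion, and put equal amounts on one pulsed-field gel. Also run the short samples on a constant-field 0.7% gel, since the pulsed field can miss fragments under about 5 kb.

Denature the DNA, hybridize your telomere probe, and subtract background. Sum the intensities down each lane, and call that I. Now divide each intensity by its fragment length, add those up, and divide I by that sum. This is your mean length, M.

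Here is the step that matters most. Within each gel, fit M = S + kI. What is left of a fragment when its telomeric signal reaches zero? Only the subtelomere remains, and that is S. Make sure the plots are straight and the gels agree, since loading errors and interstitial repeats can distort the fit. My round figure comes from C57BL/6 material and HinfI, so recalibrate if you change either.

Record the raw mean and M − S with its uncertainty. Your remaining doublings are (19 − S − 5)/0.1. Treat that as a window, particularly if the human value is a median.

Finally, check at harvest by quantitative FISH. Mix mouse and human metaphases on one slide, identify them by centromere position, and look for similar telomere intensities. If M has come so near S that the uncertainty rivals the answer, use nanopore sequencing.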